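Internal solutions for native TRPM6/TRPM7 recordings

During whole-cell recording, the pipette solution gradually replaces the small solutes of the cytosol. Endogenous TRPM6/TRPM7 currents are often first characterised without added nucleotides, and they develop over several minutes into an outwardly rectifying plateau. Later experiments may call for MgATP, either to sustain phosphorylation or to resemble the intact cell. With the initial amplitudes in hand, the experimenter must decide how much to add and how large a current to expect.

The usual approach is to add a standard amount and expect an unchanged current, because overexpressed TRPM6/TRPM7 heteromers are reportedly insensitive to MgATP. Native channels, however, are only partly protected, and at 5 mM this assumption overestimates amplitude roughly threefold.

Work instead from the native inhibition curve:

I = I0 / (1 + ([MgATP]/IC50)^1.8).

I0 is the nucleotide-free plateau. For wild-type mouse trophoblast stem cells, take the IC50 as 3.2 mM, which leaves about 70% at 2 mM and 30% at 5 mM. Without TRPM6, use 1.5 mM. Keep free Mg2+ constant, since it inhibits separately, but expect MgATP inhibition regardless.

Let the purpose set the concentration. Begin at 1–2 mM for kinase support, verified with a positive control. Work near the IC50 to study relief from inhibition, or accept smaller currents at the cytosolic 2–7 mM.

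In other cell types, these values are only starting estimates. Interleave recordings with and without MgATP, measure at +80 mV after about 400 seconds, and refit if necessary. Base sample sizes on the final solution.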